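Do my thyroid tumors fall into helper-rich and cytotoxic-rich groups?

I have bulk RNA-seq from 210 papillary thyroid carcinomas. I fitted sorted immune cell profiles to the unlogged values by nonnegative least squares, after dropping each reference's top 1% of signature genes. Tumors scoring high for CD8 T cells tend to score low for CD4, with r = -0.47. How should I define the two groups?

Best answer: Refit before defining groups. A few genes that are extreme in tumors can survive reference trimming, dominate the squared error, and push shared T cell signal toward one subset.

Find each tumor's most expressed remaining signature gene. Remove the union of those genes from all tumors and the reference, refit, and repeat until r exceeds -0.3. Use those estimates, reporting the removed genes and both correlations.

The cutoff is heuristic and reaching it validates nothing, so compare with subset staining. Merge the subsets only if anticorrelation persists or distinguishing markers run out.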